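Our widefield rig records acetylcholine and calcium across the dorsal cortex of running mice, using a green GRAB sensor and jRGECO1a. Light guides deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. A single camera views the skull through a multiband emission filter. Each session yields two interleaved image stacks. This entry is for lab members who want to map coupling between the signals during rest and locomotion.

Fit a 450-nm longpass in the 565-nm excitation path before collecting data. This LED has a second peak near 425 nm that can pass the 560/14 filter and excite the green sensor. The emission filter admits that fluorescence into the red frames, where it can dilute ΔF/F, add acetylcholine and hemodynamic fluctuations, and exaggerate coupling.

1. Compare each LED's entire spectrum with its filter's out-of-band transmission. Bandpasses block over a limited range, and our light guides have no dichroic to reject stray light.

2. Image a green-only specimen under the 565-nm LED with the longpass in and out. The leak has no established size, so it must be measured here. Dimming beyond normal transmission loss reveals it, and affected sessions must be repeated.

3. Image purified green protein, red protein and buffer at several powers and exposures, because crosstalk depends on illumination. Calculate E = power × exposure and R = E(off-peak)/E(on-peak), where on-peak means the protein's intended LED. At each R, plot blank-subtracted off-peak against on-peak fluorescence. The slope is that protein's crosstalk ratio C. Use the value at your settings.

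4. Compare the two directions. With the longpass fitted, expect very little green in red frames but several percent of red fluorescence in green frames. The latter persists because blue light excites jRGECO1a directly.

5. Once the red frames are clean, apply F470(corrected) = F470 − C(red) × F565 before calculating ΔF/F. Omit this when contamination is small relative to the green signal, since it adds noise and ignores hemoglobin absorption.

6. Examine cross-correlations for several values of C. A negative dip at zero lag suggests oversubtraction. Never force the correlation to zero, because acetylcholine and calcium do covary. Check doubtful findings with a ligand-insensitive green sensor.

The longpass can be left out with lasers, red-only detection, or excitation optics verified to block violet.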